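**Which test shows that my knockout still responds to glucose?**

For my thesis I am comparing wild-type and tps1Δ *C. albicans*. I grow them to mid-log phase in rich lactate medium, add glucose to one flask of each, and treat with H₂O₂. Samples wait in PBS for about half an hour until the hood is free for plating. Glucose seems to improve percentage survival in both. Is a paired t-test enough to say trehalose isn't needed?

**Best answer:** Most people would divide by the no-peroxide plates and test those percentages, but this assumes that the wait kills the same fraction in every tube. Your knockout can lose viability within 20 minutes in PBS, most likely from hypoosmotic shock. What you calculate is real survival multiplied by (dilution recovery with peroxide ÷ dilution recovery without). Glucose could move that multiplier either way, and a t-test will happily confirm a reproducible artifact.

Here is what I would do before any statistics.

1. Look up your genotypes. You want prototrophs with matching markers, and especially no uridine requirement, because UDP-glucose feeds trehalose synthesis.
2. Find out what that half hour does. This is your priority. Dilute both strains into PBS, fresh growth medium and 1 M sorbitol, leave them for your longest wait, and plate. Take each count over its medium count. Do this for glucose-fed and peroxide-treated cells too, watching for unequal losses.
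3. Assuming sorbitol recovers well, switch every tube to sterile 1 M sorbitol, including the wild type and any wash or quench. Four serial steps of 100 µl plus 900 µl take 10⁷ cells/ml to around 100 colonies per 100 µl. Also spread the less dilute tubes after peroxide, and book the hood so that nothing sits.
4. Run a separate H₂O₂ titration for each strain. Go lower for the knockout, so you could see either benefit or harm, and keep its dose identical with and without glucose.
5. Measure trehalose on both sides of the challenge. Log-phase cells may show none after glucose and accumulate the extra only once stressed.

Be prepared for glucose to protect your wild type while doing nothing for the knockout, or even harming it. The evidence on PBS is fairly thin, and a changed answer could also reflect strains or doses. Step 2 tells you how much the buffer matters in your hands. Run your statistics on the repeated experiment.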